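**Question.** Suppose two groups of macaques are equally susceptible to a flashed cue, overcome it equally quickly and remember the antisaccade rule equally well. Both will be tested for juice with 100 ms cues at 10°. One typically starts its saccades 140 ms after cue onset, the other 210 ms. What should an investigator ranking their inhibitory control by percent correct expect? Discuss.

**Model answer.** The groups sample one underlying function at different points. Whenever that function is steep, identical systems can yield very different means.

Macaque accuracy can sink below chance about 100 ms after the cue, then recover over the next 50–100 ms. The earlier group would be responding during recovery and the later group near the plateau. The earlier group should therefore score lower and be wrongly ranked as less controlled. This time course needs verifying in these animals, as laboratories do not all agree.

The investigator should obtain overlapping response times by making fixation offset the go signal, sometimes 100 or 200 ms ahead of the cue. With fast responses retained, accuracy should be plotted over cue-to-saccade times of 0–300 ms. Here the curves should coincide, giving equal capture dips, equal times to reach 75% correct, and equal lapse rates when these are measured solely on each plateau.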